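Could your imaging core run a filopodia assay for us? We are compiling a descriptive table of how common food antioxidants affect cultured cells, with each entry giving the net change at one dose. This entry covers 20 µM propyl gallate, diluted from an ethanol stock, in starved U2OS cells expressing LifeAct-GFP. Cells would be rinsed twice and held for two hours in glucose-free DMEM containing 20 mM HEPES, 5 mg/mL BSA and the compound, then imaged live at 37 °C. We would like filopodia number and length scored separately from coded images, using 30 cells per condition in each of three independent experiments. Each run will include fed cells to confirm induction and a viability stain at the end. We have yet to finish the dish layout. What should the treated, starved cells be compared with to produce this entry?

The treated cells receive two additions, propyl gallate and ethanol, and your entry should credit only the first. Ethanol can affect membranes and actin, and in glucose-free medium I also wonder about it serving as fuel, since even 0.1% is about 17 mM. I expect little nutritional rescue in two hours, because U2OS cells are unlikely to oxidize ethanol at anything like the rate of liver cells. In any case, an equal amount in the comparison dish gives both groups the same opportunity.

The medium has some chemistry of its own. Albumin can bind propyl gallate, so the free concentration may be below 20 µM, and it can bring in fatty acids that soften starvation. HEPES with illuminated riboflavin can generate peroxide, and gallates can produce some as they oxidize in DMEM. These would trouble me if you were claiming that filopodia changed because radicals were scavenged, or estimating the compound's intrinsic potency. But you want the net change at one added dose in a stated medium, and binding and oxidation products are part of that result. I see no need for catalase or albumin-free arms.

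LifeAct-GFP can alter actin dynamics as well as reveal them, but both groups come from the same expressing population. They also share the rinses, which can disturb protrusions. Your viability stain should flag overt toxicity, and coding the images deals with scorer expectations.

That leaves the choice among possible reference dishes. Fed cells tell me whether starvation induced filopodia, but comparing the treated cells with them would mix the compound's effect with that of starvation. Starved cells with no addition would leave the ethanol unaccounted for, and images taken before treatment would miss two hours of change.

So I would run the assay against starved LifeAct-GFP cells given the same final ethanol concentration without propyl gallate, in the same HEPES and BSA medium, rinsed, timed and imaged identically within each run. The entry would give the difference from that control for number and for length, with the three experiments as the replicates. I am confident that this ordinary vehicle control is the right comparison for your table.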